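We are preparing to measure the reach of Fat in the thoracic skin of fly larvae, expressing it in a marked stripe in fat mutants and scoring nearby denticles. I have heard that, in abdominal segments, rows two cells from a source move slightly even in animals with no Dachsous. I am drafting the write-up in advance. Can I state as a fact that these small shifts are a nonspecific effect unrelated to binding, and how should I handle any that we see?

Weak shifts two cells from the source appear in mutant larval abdominal skin whether or not the binding partner is present. You can state that as fact, but describe the nonspecific explanation as likely. The two mutants lack different genes and begin with different polarity patterns, so they are not strictly comparable. Stock background, sampling noise or wrongly assigned rows could also generate the shifts and conceal a weak relay.

The pattern is known in third-instar abdominal segments with tendons as the source, where one cell is the best bet for the range. For the thorax, it is a reason to check before treating your outermost altered row as the signal's limit.

First, and most importantly, raise dachsous mutants alongside the fat mutants, each with the driver only and with the driver plus one Fat construct. Match the backgrounds, ideally by using siblings.

Second, count distance from the stripe using cell outlines, and set aside cells whose source is ambiguous.

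Third, have the samples scored blind. For every row of every larva, subtract posterior-pointing from anterior-pointing denticles and divide by the total, sideways ones included. Five larvae per genotype is a reasonable start, although a faint relay may escape it.

Fourth, verify that cells bordering the stripe show no clear repolarisation in dachsous mutants, and compare each distant row with the row between it and the stripe.

Fifth, try estimating the excess as (fat mutant with transgene − its baseline) − (dachsous mutant with transgene − its baseline), with a confidence interval across larvae. Say that this assumes similar, additive nonspecific effects. A clear excess following the intervening row's turn makes relay plausible, while a shift matched by the control does not count.

For your draft, write: "Weak distant shifts in mutant abdominal skin are likely nonspecific. We therefore define thoracic range as the continuous run of cells responding clearly more than a Dachsous-lacking control."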